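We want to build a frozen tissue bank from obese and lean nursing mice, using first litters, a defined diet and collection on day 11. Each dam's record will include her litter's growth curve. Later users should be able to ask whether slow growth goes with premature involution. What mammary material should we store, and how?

Your users will be relating a whole-animal output to whichever piece you saved. When an output comes from several parts that can decline on their own, a surviving part can hide the loss of another. If you bank only the customary #4 gland, users could find no association with growth and have no way to revisit the other four pairs.

The positions aren't interchangeable. A mouse's #3 glands can be involuting while her #4 glands show normal markers. The reason is unknown, and the sparse evidence doesn't tell us whether obesity has this effect.

Store #3 and #4 from every dam as equally important specimens, however small they look, plus abnormal glands and control counterparts. Photograph all pairs first and record teat use. Weigh the glands, fix one side for morphology and snap-freeze the other, labelled by position and never pooled. Tell users to assay both before ruling out involution.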